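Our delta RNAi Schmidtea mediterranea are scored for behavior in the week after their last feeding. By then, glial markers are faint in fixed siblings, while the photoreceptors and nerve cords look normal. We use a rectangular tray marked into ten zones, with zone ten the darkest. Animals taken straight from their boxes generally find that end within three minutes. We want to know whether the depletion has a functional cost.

1. Film knockdowns and controls for five minutes from the tray's center, with room light blocked. Treat this only as a baseline, because rest can conceal the defect.
2. Give both groups a full 20 minutes of orbital shaking at 75 rpm, 25 centimeters beneath an LED lamp. Prolonged stimulation can delay or prevent arrival in depleted animals, whereas a quick swirl may reveal nothing. Use identical dishes and water volumes, and watch for warming. Try spare controls first, and ease the settings if they falter.
3. Return each dish's worms to the tray at once and film again. Any pause in darkness could let them recover.
4. Note every animal's zone each minute. Dropping those that never arrive would discard the strongest defects.
5. Find each group's change from baseline and subtract the control change from the knockdown change, accounting for batch and repeated measures. A negative answer means stimulation hurt the knockdowns more.
6. Repeat with a new cohort, since the evidence for this test is slight. Notch signaling also operates outside glia, so a deficit does not settle which tissue is responsible.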